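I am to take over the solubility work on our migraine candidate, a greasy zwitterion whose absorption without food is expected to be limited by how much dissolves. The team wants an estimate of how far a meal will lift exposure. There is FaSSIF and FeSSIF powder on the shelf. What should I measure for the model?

I'm reminded of GSK3640254, whose fasted solubility roughly halves with oleic acid. Its standard-media micelle coefficients exaggerate fasted exposure and undersell food, while fed predictions look fine. Including oleic acid and cholesterol helps, though fed solubility's pH dependence stays wrong.

That benefit isn't established for our molecule, so I'll measure with and without both lipids, fasted at pH 6.5 and fed near 5. If both states agree within replicate error, standard media will do. Otherwise, I'll fit neutral and ionized coefficients to the supplemented pair alone, check the fasted fit, and begin there.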